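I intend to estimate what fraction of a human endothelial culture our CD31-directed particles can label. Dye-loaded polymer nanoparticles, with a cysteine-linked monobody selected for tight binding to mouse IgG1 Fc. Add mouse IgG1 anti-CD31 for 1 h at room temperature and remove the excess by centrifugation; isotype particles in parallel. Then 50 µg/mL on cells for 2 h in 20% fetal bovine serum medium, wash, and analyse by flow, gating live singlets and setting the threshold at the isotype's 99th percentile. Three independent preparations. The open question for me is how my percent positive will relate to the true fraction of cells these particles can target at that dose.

A cell scores positive when it carries enough dye to exceed nearly all the isotype-treated cells. That control accounts for autofluorescence and nonspecific uptake, and the live singlet gate removes sticky dead cells and doublets. CD31 is abundant on endothelial cells and each particle carries many dye molecules, so targeted cells should generally clear the threshold.

The antibody is held noncovalently, so could it come off in 20% serum? To change the count, particles would have to lose most of their antibody before reaching the cells. That would take fast dissociation or a strong competitor. The monobody was selected for tight binding to mouse IgG1 Fc, the medium has no competing mouse IgG, and fetal bovine serum contains little immunoglobulin, all of it bovine. Exposure lasts only two hours, with binding under way from the start. Each particle should also carry many antibodies, so losing a few would at most dim the signal somewhat while leaving cells positive. Stripping is not a realistic source of serious undercounting here.

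The threshold admits about 1% of untargeted cells by design, which matters little unless the positive fraction is very small. Percent positive should therefore be a good direct estimate of the fraction these particles can label at 50 µg/mL in two hours. Report the mean and spread of the three preparations, with the 1% isotype background alongside.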